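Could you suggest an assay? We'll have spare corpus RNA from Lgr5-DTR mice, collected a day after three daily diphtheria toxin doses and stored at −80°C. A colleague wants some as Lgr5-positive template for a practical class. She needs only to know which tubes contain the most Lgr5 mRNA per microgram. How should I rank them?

You'll be measuring an identity marker after injury, when cells outside the usual population may express it. That misleads whenever the signal is translated into numbers of one cell type. In these mice, Lgr5 can hold steady although chief cells have almost disappeared, probably because survivors make more. Findings vary between labs, so someone verifying ablation should check by staining for the chief cell marker gastric intrinsic factor.

Your colleague, though, is asking only about the transcript. It will amplify equally well whichever cell made it, so induction can't make your ranking wrong.

Use ordinary Lgr5 qPCR. Reverse-transcribe equal amounts of RNA, include the usual no-template and no-reverse-transcriptase controls, and give her the tubes with the lowest threshold cycles.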